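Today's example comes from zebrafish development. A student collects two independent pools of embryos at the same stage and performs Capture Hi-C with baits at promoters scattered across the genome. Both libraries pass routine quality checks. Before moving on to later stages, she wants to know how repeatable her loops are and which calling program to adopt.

Picture a loop as a hill in a bait's contact profile. Each library samples that hill thinly, so the summit wanders between fragments. Counting only identical summits makes good replicates look poor.

Choosing software by that count misleads too. ChiCMaxima typically gives under 10% exact agreement and GOTHiC about 50%, yet GOTHiC's calls can coincide less often with active chromatin.

She should remove trans and bait-to-bait contacts, call each pool separately, and measure the distance from every call to its nearest counterpart at the same bait in the other pool. From that distribution she picks a tolerance, beginning at 20 kb, and retains calls supported in both pools. She then reports exact and tolerant agreement with their denominators, applying identical rules to every program. More loops will match, although each now marks a neighborhood that may hold several enhancers.

Laboratories disagree about which caller reproduces best, and these figures may not transfer to fish. She should check by overlaying quantile-normalized, smoothed profiles and seeing whether displaced calls occupy the same hill.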